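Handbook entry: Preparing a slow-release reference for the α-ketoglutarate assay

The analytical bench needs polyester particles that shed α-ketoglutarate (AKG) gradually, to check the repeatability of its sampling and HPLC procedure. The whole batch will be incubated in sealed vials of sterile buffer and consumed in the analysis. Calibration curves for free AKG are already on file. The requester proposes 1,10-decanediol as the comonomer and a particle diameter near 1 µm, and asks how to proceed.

Go ahead with decanediol. It becomes a concern when particles meet living cells, where it can turn an osteogenic material into one that suppresses differentiation and increases macrophage inflammation. Such work calls for a better-tolerated diol, such as 1,8-octanediol. This batch meets only buffer and an instrument, so choosing a hydrophobic diol for slow hydrolysis is sound.

1. Weigh 1.19 g of decanediol for each 1.00 g of AKG. These amounts are equimolar, and an excess of either monomer shortens the chains.
2. Stir the melt at 120 °C under vacuum without catalyst, using 36 hours as a starting point. The vacuum removes water and drives esterification. Record the molecular weight so that later lots can be matched.
3. Leave out polyethylene glycol. It makes the material more hydrophilic and would be expected to speed release.
4. Dissolve the product in dichloromethane, precipitate it into methanol and dry it. This removes residual AKG that would otherwise look like an early burst.
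5. Homogenize 50 mg of polymer in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. This gives about the requested diameter, whereas probe sonication would make particles roughly ten times smaller.
6. Evaporate the solvent in a fume hood, then wash, dry and size the particles. Leftover liquid or stabilizer would distort the weighed dose.
7. Calculate the maximum AKG concentration in mM by dividing the loading in µg/mL by 284, the repeat-unit mass. A loading of 568 µg/mL can supply 2 mM. Make sure the calibration also covers the much lower early values.
8. Incubate replicate vials at fixed temperature and pH, since both affect hydrolysis. Assay particle-free supernatant at time zero and at set intervals, alongside buffer blanks.
9. Assign the reference curve from these measurements, because composition and size suggest a release rate but do not establish it.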